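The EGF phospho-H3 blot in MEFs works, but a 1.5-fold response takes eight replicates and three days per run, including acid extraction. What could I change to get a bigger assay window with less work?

I'd try another antibody, drop the acid extraction and lower the baseline, since mitotic cells are probably compressing your window.

- Run a peptide-validated H3K9me2S10ph antibody beside yours on leftover extracts. In human fibroblasts, EGF-induced Ser10 phosphorylation can fall mainly beside dimethylated Lys9, which blocks many Ser10 antibodies. Evidence is mixed, so switch only if your fold change improves.
- Lyse directly in hot SDS sample buffer, sonicate, and detect phospho-H3 and total H3 together by fluorescence. You'll have results the next day.
- Grow the MEFs to confluence and starve for 24 hours in 0.2% serum. If background persists, try 100 nM AZD1152-HQPA for an hour to inhibit Aurora B.
- Compare 10, 20 and 30 minutes of 50 ng/mL EGF to catch the peak.
- If the stimulus is negotiable, add 50 ng/mL anisomycin, which recruits p38 for a stronger response.

If you're still below about threefold, switch to 96-well immunofluorescence and exclude mitotic nuclei. Three or four wells per condition may then be enough.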